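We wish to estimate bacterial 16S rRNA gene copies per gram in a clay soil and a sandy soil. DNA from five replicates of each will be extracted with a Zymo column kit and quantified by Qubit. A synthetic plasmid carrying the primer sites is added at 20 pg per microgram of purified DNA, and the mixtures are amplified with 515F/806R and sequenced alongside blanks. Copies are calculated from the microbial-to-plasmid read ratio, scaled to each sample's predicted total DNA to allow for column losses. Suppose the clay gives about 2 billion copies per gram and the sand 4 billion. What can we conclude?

I'll start with what the plasmid actually experiences. It enters after purification, at a fixed proportion of the DNA, so the read ratio tells me the number of 16S copies per microgram of recovered DNA. It accounts for sequencing depth and much of any shared PCR inhibition. Getting to copies per gram then depends entirely on the total DNA assigned to each soil.

Scaling to a predicted total may correct for DNA lost on the column, but I don't see how it could recover DNA that never reached the column. Cells that resist lysis, and released DNA that sticks to minerals and is spun out with the pellet, are invisible to both the Qubit and the plasmid.

Would that loss cancel between the soils? I doubt it. Clay has far more binding surface than sand, adsorbs DNA strongly and shelters cells within aggregates. To erase the difference, recovery from the clay need only be half that from the sand, for example 30% against 60%. Severalfold differences are plausible with a column kit, so the bias could be as large as the result and runs in exactly the observed direction. Five agreeing replicates would share it, and blanks would not reveal it.

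I would conclude only that the sand yielded about twice as many extractable 16S copies per gram. The clay could really contain as many or more, and the ranking needs a recovery test. I would add a known number of cells of an organism absent from both soils before lysis, correct each sample by its recovery and express the results per gram of dry soil. Since added cells are easier to extract than those inside aggregates, I would also re-extract the pellets to see how much native DNA each soil retains.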